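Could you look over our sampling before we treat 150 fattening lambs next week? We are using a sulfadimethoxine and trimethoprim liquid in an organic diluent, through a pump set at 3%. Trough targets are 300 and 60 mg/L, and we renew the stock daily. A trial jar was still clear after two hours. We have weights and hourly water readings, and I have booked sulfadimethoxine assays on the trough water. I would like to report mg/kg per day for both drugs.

Book trimethoprim assays on those trough samples too. Dividing sulfadimethoxine by five could overstate trimethoprim more than tenfold, because it can be lost on the way despite the diluent and a clear jar. Evidence across products is thin, so only your own assays can size the loss.

1. Your stock needs 60/0.03 = 2,000 mg/L of trimethoprim, enough to risk precipitation. Test it for 24 hours in farm water at shed temperature.
2. Measure both drugs in the stock and several troughs before each renewal, then about 1, 4, 8 and 12 hours later.
3. Divide results by their targets. Two low early values suggest filling lines, while one persistently low drug indicates selective loss. Stock results help locate it.
4. Sum mg/L times L/kg drunk across each day's intervals, separately for each drug. Without its assay, trimethoprim is "not determined".
5. Check daily for deposits, flush afterwards, and keep sampling beyond three days.

If delivery is poor, try weaker stock at 10% and reassay. Check plasma before crediting trimethoprim, since little reaches weaned lambs' blood.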